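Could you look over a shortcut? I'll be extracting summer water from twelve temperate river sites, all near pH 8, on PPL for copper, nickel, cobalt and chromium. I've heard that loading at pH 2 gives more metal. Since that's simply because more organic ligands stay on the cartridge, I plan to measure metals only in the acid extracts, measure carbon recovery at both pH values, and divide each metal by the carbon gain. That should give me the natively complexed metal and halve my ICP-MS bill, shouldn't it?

You will get more metal with acid, but that division won't work. Carbon rises about fourfold, as does cobalt, while copper and nickel only double and chromium rises by tens of times. You would put natural-pH copper and nickel at about half their real yields and overstate chromium severalfold.

Ligand retention probably contributes, but bulk carbon cannot account for the chromium. Acid might also free metal from colloids or alter chromium speciation. Here is my plan.

1. Economise by comparing just one representative site in replicate, at river pH and at pH 2, set with trace-metal-grade HCl.
2. Use 500 mL of 0.7 µm filtrate per 200 mg of PPL and elute in about 1 mL of methanol. Measure all four metals and subtract blanks for each pH, watching chromium especially.
3. To examine binding, extract acidified organic-free water and acidified sample, both with and without inorganic metal spikes. Spike retained from organic-free water means PPL captures inorganic metal. Retention only from the sample suggests binding can form after acidification.
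4. Drop the carbon conversion, and report the survey as PPL-extractable metal at pH 2.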